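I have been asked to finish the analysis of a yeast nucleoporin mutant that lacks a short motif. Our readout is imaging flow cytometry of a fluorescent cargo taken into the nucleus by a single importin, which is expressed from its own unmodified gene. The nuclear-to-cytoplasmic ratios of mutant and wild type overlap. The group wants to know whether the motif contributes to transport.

That importin makes repeated trips, so a surplus could keep nuclei bright despite poor recycling. I need to make it scarce. I'll titrate it down to a level where wild type still imports normally, confirm matching amounts by immunoblot, and rerun both strains, including a cargo that uses another importin. A gap for only the dependent cargo would mean the motif matters when carrier is limiting. I'll also locate the importin at native expression, since it could already be stuck. Until then, I can only write that no defect was detected at native abundance.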